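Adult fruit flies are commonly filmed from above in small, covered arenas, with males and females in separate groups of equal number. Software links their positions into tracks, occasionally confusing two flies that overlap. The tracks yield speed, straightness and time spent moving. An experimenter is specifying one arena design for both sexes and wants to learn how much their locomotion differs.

Each measurement combines ordinary behaviour with a response to confinement. Therefore, observed sex difference = true difference + female response − male response. Low ceilings affect female locomotion more, so identical arenas leave a bias.

Identity swaps mostly redistribute steps among flies, barely changing their average. Therefore, favour headroom: specify 3 mm, without assuming 2.5 mm is safe, and analyse one mean per video. Verify this by correcting a few videos, and report edge and centre separately, since pooling hides effects. Evidence for 3 mm is narrow, so pilot unusually large flies at two heights.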